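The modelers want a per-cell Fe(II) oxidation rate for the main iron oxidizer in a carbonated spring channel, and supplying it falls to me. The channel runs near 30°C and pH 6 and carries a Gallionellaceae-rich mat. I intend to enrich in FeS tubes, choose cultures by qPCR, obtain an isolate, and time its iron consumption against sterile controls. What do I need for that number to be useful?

The rate has to come from a pure culture of the right organism. Semisolid tubes would start me at less than a tenth Gallionellaceae, with plenty of contaminants to lose. Liquid over an FeS-free shelf gives a large majority at high dilution, so I'll begin there.

I'll match the medium to the channel water and gel 1–2 mL with 0.5% agarose in each tube. On one side I'll slant 0.5–0.8 mL of FeS agarose, keeping the remaining base exposed, and cover it with 4.0 mL of liquid. After inoculating 100 µL of 10^-4 to 10^-6 dilutions and waiting 14 days at 30°C, I'll assay the shelf deposits. The richest goes through three or four dilution series to 10^-7 and a purity check.

The word "main" also matters. This route can miss the most abundant lineage, and a family-level qPCR wouldn't show that. I'll compare each isolate's 16S sequence with a profile of the mat. If one matches the dominant lineage, I'll measure that one. Otherwise I'll report the rate as belonging to a less abundant member.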